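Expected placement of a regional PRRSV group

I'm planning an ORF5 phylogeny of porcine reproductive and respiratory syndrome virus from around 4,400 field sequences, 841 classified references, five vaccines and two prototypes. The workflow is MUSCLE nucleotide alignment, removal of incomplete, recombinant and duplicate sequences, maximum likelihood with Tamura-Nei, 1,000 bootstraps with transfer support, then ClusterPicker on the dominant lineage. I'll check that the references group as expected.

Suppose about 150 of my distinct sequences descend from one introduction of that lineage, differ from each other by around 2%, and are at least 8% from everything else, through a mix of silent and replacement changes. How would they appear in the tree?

Maximum likelihood groups sequences according to the substitutions that they share, and branch lengths represent estimated changes per site. A nucleotide model such as Tamura-Nei uses both silent and replacement changes. ORF5 is about 600 bases long, so your sequences differ from one another at roughly 12 positions and from their nearest outside relatives at roughly 48 or more.

They should therefore appear as one compact clade of about 150 tips, with short internal branches and a distinctly longer stem, nested within the parent lineage or beside its sampled members. Removing duplicates will not affect this, since all 150 are distinct. Many sites should distinguish the group, so most bootstrap resamples will recover it, and its transfer support should be high, probably above 90%. Branching order inside the clade will be less certain, because individual splits may rest on only one or two changes.

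ClusterPicker should return the group as a single cluster, provided that your distance threshold exceeds its largest pairwise distance. That maximum will be above the typical 2%, so a threshold of around 4.5–5% would probably keep it whole while excluding neighbours 8% away. A much tighter setting would divide it into subclusters without changing the tree. With no classified reference inside the clade, you would assign its lineage from the surrounding references and describe it as a distinct regional group, consistent with a single introduction.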